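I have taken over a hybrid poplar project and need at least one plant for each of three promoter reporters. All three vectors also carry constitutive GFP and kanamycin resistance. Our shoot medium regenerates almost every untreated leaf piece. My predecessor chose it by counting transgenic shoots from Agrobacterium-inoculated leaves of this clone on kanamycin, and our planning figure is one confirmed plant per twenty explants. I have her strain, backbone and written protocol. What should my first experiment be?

Your first experiment can be the production run. The thing to check in an inherited medium is how it was chosen. Recipes selected only on untreated tissue sometimes fail to draw shoots from infected cells under selection. They then need a fresh screen on inoculated material, with different auxins at finely spaced doses, each maintained until shoots develop. Your predecessor chose hers by counting transgenic shoots from your clone under selection, which is exactly the outcome you need. You have no reason to reopen that choice.

First, work out the numbers. With a success rate p of 0.05, the rule of 3/p gives 60 explants for a 95% chance of at least one plant. Since all three constructs must succeed, use 80 to 100 for each, which brings the overall chance to about 95% or better.

Second, verify each plasmid in its Agrobacterium culture and raise enough stock plants to supply leaves of the age the protocol specifies.

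Third, inoculate on at least two dates, including every construct on each date and using four or more plates per construct. Keep her bacterial density and co-cultivation time.

Fourth, wash the explants and move them to the established selective medium, renewing it on her schedule. Plate uninoculated pieces with and without kanamycin alongside them. The first set should be suppressed and the second should regenerate, which checks both your reagents and your handling.

Fifth, pick one GFP-positive shoot per responding explant and root it under selection. Keep any spare lines, since insertion position can affect a reporter's pattern.

Finally, confirm each plant with a positive transgene PCR, a negative vir PCR and a Southern blot. Log shoots and confirmed plants separately, and use the plant count to update your planning figure.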